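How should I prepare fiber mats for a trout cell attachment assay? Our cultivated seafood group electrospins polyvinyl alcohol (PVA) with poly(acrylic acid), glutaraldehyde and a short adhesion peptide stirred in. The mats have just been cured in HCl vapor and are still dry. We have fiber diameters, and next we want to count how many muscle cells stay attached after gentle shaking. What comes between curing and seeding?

Put the dry mats straight into 1 M NaOH (corrosive) for 12 hours at room temperature. Only then wash with medium until its pH stops shifting, and sterilize. This order retains the peptide without a coupling reaction. If water or medium comes first, the peptide seeps out of intact-looking fibers, leaving attachment at the level of plain PVA. Adding extra peptide will not rescue it. The evidence comes from one formulation, so run your shaking assay alongside peptide-free mats given the same base soak.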